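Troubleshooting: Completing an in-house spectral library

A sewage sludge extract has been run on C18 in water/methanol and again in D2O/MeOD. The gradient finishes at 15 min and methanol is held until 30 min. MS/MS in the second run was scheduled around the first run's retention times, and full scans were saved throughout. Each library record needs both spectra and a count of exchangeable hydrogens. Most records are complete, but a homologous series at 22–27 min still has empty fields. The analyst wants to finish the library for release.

Likely cause: The second run probably looked for the series too late. Surfactants with a polar head and long apolar tail that normally elute during the methanol hold can move up to about 10 min earlier in deuterated eluents, forming sharper peaks near the gradient's end. Good agreement among gradient peaks says little about them. Extending the run or injecting more will not fill windows that open after they have passed.

Remedy:

1. Sort the records by likely structure and by normal elution in the gradient or the hold. Recheck all hold records, including completed ones, which may contain chance matches.

2. Calculate the expected ions. With n hydrogens on O, N or S in the neutral molecule, add (n+1) × 1.00628 to the normal m/z for [M+D]⁺, or (n−1) × 1.00628 for [M−D]⁻.

3. Search the saved full scans from 13 min to beyond each normal retention time, starting with 15–18 min. Keep the late end because some compounds do not move.

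4. Reacquire MS/MS over that same wide window for every hold peak. Start gradient peaks at about ±0.4 min. Use an inclusion list, since signals average about half their usual size and weak negative ions may vanish, although sharpened peaks can be taller.

5. Isolate about 1 m/z, and avoid mistaking carbon-13 for deuterium. The carbon-13 peak is only 0.0029 Da lower than a single deuterium shift.

6. Run standards, including late surfactants, in both eluents. Plot deuterated against normal retention and narrow the gradient and hold windows separately. This check matters because the large shift is known from one laboratory and column type, mainly for anionic surfactants, and its mechanism is unsettled.

7. Accept pairs on accurate mass, corresponding fragments and consistent movement of homologues. Count hydrogens from the precursor, as fragments may gain deuterium in the collision cell. Store both retention times in each record.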